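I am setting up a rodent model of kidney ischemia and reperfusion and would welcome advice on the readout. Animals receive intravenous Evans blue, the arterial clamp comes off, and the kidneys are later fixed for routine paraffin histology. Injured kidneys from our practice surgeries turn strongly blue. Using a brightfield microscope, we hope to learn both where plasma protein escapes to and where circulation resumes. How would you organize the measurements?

Give each question its own readout, because thin sections can show dye in blood while showing none of the dye that leaked.

**Locate escaped protein by albumin immunohistochemistry.** Use peroxidase and DAB detection, adjusting retrieval and antibody dilution until nonischemic, dye-injected controls show only weak vascular and droplet staining. Quench endogenous peroxidase, and test injured tissue without primary antibody and with DAB alone, as heme can mimic a positive. In every zone, record what percentage of tubules have stained lumens or diffusely stained cytoplasm. Skip vessels and reabsorption droplets.

**Judge overall leak at harvest.** Photograph the bisected organ and compute 100 × kidney weight / body weight. Both should track the immunostain.

**Trace circulation with the dye.** Inject about five minutes before unclamping, then examine an unstained serial section. Blue red cells are new arrivals, and capillaries without dye probably never reperfused.

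The evidence behind this is narrow and comes from rats, so confirm in your practice tissue that albumin-positive tubules can look colorless.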